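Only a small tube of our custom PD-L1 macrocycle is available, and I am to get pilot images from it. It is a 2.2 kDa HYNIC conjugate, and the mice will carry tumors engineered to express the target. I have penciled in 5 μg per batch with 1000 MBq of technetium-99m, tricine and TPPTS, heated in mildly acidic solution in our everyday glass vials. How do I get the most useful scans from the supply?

Most people would use as little peptide as possible, confirm the labeling by chromatography, and purify away whatever remained unlabeled. That can cost me twice. At 5 μg, everyday glass can keep upwards of four fifths of the activity, with no sign of it in the chromatogram. I could expect 1000 MBq and draw less than 200. Then removing the unlabeled peptide by HPLC roughly halves this tracer's tumor uptake in these mice.

So I will spend 80 μg on finding a usable preparation. First I will set up eight vials, covering 5 and 15 μg in everyday and silanized glass, with two of each combination. All get the volume and heating planned for the pilot.

Next I will assay the starting activity, label, and check purity. After drawing off the liquid, I will assay it and the empty vial separately. Correcting the liquid's reading back to the starting time and dividing by the starting activity gives recovery. That is the figure I most need for planning doses.

Then I will work out molar activity. The amount in nmol is 1000 × μg / 2200, so 5 μg is about 2.3 nmol and 15 μg is about 6.8 nmol. Dividing 1000 MBq by those gives roughly 440 and 150 GBq/μmol. Uptake is best at about 100–300, so the larger mass actually suits the imaging better. I must not overdo it, because excess peptide competes for tumor binding, and at 1.5–15 GBq/μmol uptake is again about half.

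If recovery at 5 μg is poor, 15 μg in silanized glass is my first candidate, provided its own counts hold up. If recovery is already high, everyday glass will do, and I can cut the activity to about 650 MBq to get into range. I will take the smallest mass that recovers well within that range and inject with the carrier left in.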